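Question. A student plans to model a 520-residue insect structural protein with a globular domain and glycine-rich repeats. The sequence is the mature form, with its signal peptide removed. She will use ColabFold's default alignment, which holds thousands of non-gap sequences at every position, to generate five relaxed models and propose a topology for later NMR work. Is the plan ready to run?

Model answer. A leftover signal peptide could clutter the models, but it has been removed. The repeats invite more thought, because searches can leave low-complexity sequence nearly unaligned, probably by suppressing biased matches. The predictor then tends to draw coil for want of information. In silk, a default MMseqs2 search can conceal a candidate fold this way, and Jackhmmer can supply the missing sequences.

That failure requires shallow coverage over the repeats. Her alignment is deep at every position, repeats included, so there is no gap to fill and little to expect from a second search.

The plan is ready. She should run the five models on the default alignment, compare their topologies and pLDDT in the ordinary way, and take the resulting hypothesis to NMR.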